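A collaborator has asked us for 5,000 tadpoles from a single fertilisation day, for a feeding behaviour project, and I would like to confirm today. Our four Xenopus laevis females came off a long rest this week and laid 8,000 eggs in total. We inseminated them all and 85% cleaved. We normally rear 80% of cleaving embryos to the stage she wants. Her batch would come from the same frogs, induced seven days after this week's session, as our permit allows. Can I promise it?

A quick multiplication gives 5,440 tadpoles and a yes, but it assumes that next week's eggs will fertilise as well as this week's. Another 8,000 eggs is a fair expectation. For cleavage after such a short gap, allow about two-thirds of the earlier figure.

Use tadpoles = eggs × 0.65 × first cleavage proportion × rearing survival. For you, that is 8,000 × 0.65 × 0.85 × 0.80, or about 3,500, assuming your usual survival holds.

As you already inseminate everything, extra dishes alone cannot close the gap. Add two rested females, each worth about 1,360 tadpoles on your figures, to bring the forecast to around 6,200. Keep the six clutches separate, and confirm the delivery after counting cleavage, since a single failure could erase that margin.

Treat 0.65 as a precaution. Support for it is limited, particularly at starting rates as high as yours, whereas the maintained egg output is better established. Use one sperm preparation for all six frogs, and the newcomers will help show whether any dip reflects re-induction or just a bad day.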